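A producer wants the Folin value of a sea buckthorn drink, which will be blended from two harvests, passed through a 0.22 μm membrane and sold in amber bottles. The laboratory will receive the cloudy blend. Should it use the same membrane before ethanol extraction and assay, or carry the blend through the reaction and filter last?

Discarding material before measurement invites bias when the discards belong to the population being described and differ from the rest. Dropping species-poor fossil sites, for instance, changes which habitats a model of an animal's past range is tested on. For a whole cloudy juice, early clarification can lower Folin values by a fifth to a third, probably by removing reactive particles, so one filters after reacting.

Here, however, the solids never reach the bottle. They contain none of the target, and letting them react could credit the drink with compounds it lacks. Take the first route. Filter the blend as the factory will, extract with four volumes of ethanol, react, and read at 760 nm against gallic acid.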